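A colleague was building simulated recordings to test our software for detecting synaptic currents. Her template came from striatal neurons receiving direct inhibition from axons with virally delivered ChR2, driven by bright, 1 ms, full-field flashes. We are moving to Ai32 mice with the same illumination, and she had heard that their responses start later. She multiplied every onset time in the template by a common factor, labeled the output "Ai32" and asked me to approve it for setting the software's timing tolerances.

I asked her to replace the multiplication with an addition. Scaling onset times by k also scales their standard deviation by k, so her simulated reporter cells are both later and less precise. Tolerances tuned on them could accept poorly timed events as direct responses.

Reporter axons probably carry less ChR2 and take longer to reach threshold, but a strong flash should get them there at nearly the same moment on every sweep. That amounts to a constant delay, and SD(L + c) = SD(L).

She should record a few Ai32 pilot cells and estimate c as the difference between the groups' average per-cell latencies, measured from flash onset to current onset. She can then add c to every template onset. The detection window should move later while its allowance for sweep-to-sweep scatter stays the same.

The evidence for unchanged jitter comes from one pathway, so she should also compute each pilot cell's standard deviation across single sweeps. I would not reuse this simulation for dim light or sparse inputs.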